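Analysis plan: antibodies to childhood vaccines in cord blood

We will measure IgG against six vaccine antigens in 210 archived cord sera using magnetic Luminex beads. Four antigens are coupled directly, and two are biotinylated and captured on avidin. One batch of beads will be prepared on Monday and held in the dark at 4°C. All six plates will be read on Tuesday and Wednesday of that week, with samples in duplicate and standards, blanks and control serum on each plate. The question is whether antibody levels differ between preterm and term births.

The beads will stay in the refrigerator as proposed. Storage becomes a source of bias when a coupled batch serves for weeks or months, because less stable antigens, especially biotinylated ones, can gain or lose signal at 4°C. Such a schedule would call for single-use aliquots frozen at −80°C straight after preparation. Here the last plate is read two days after coupling, so neither freezing nor an adjustment for bead age is needed.

Preterm and term samples will be randomized across plates. For each antigen, we will accept wells with at least 30 beads counted, fit a five-parameter logistic curve to that plate's standards, and convert median fluorescence to concentration. Duplicates will be averaged and multiplied by the dilution factor. Control serum will be checked for agreement between plates, and samples above the quantifiable range will be repeated at a higher dilution by Wednesday.

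We will regress log concentration on birth group and plate. Results will be reported as geometric mean ratios with 95% confidence intervals, with Holm-adjusted p-values for the six antigens.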